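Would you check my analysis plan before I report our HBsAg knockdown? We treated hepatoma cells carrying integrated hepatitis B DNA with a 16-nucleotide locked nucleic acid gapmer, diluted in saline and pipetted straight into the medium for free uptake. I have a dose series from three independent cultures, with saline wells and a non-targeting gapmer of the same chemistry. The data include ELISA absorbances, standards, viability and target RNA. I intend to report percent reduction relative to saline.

A hasty figure taken from raw absorbances could misstate the knockdown, because the ELISA has a background signal and flattens at high concentrations. Once you convert to concentrations, your plan is sound.

The reference needs special care when short unmodified DNA is complexed with branched PEI. That combination can roughly halve secreted HBsAg without any targeting, so an untreated baseline exaggerates the sequence's contribution. Your gapmer entered by free uptake from saline, and no such complex was present. There is no carrier background to correct and no reason to add a carrier comparison.

Proceed in the usual way.

1. Subtract the assay blank, fit the standard curve and convert each reading to a concentration, allowing for dilution. Reassay any sample above the range at a greater dilution.
2. Average the technical replicates within each culture. Your independent cultures are the units for estimating uncertainty.
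3. At each dose, calculate percent reduction as 100 × (1 − T/V), where T is the HBsAg concentration with gapmer and V is the saline value from the same culture.
4. Treat the non-targeting gapmer identically and plot it alongside. It is the routine check for effects of the chemistry and should remain near saline.
5. Inspect viability and flag doses that harm the cells, since fewer healthy cells secrete less antigen.
6. Normalize target RNA to stable reference genes and compare it with saline. A gapmer acts through RNase H, so its transcript should fall as the dose rises, though the antigen may lag.
7. Plot the individual cultures with their mean and spread. Fit a four-parameter logistic curve and quote an EC50 if the doses cover enough of the response to define it.

If the non-targeting gapmer is inactive, viability holds and the RNA falls, report the reduction relative to saline as your knockdown, just as you intended.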